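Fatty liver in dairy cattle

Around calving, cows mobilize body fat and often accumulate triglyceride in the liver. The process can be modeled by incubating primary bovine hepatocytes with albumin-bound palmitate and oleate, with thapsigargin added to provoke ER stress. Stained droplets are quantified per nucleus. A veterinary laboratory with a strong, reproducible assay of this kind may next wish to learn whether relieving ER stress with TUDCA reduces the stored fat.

Test the chaperone at several palmitate concentrations, and give every concentration its own fatty-acid-only control. The load that produces the most lipid can abolish a rescue that is plain at lower loads, even when the cells look healthy.

Part of the reason is that heavily fed cells store fat without any added stressor. If that fat makes up more than half the signal, even perfect reversal of thapsigargin's effect cannot halve the reading. This does not account for a complete loss of rescue, and whether the combined stress exceeds the chaperone's capacity remains unknown.

Begin with 25 µM oleate throughout and palmitate at 0, 50, 100 and 200 µM. Cross each level with the presence or absence of 1 µM thapsigargin and of a 500 µM TUDCA pretreatment. Include carrier alone and each drug alone, making 19 conditions, and plate them in triplicate. Read lipid per cell after 18 hours.

Within a level, call the fatty acid reading F, the reading with thapsigargin S, and the reading with both drugs R. The stressor accounts for (S − F)/S of the signal, and TUDCA reverses (S − R)/(S − F) of that portion. The latter figure becomes unstable as S approaches F.

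Plan the main comparisons at 0 and 50 µM palmitate. Retain the oleate, since thapsigargin by itself yields little lipid. These amounts come from limited experience with human cells, so use a pilot to locate the lowest load giving a clear gap between S and F with bovine cells and the chosen albumin ratio. Then confirm rescue in independent preparations.

Interpretation requires stable nuclear counts and a check on whether TUDCA lowers lipid without thapsigargin. Measure CHOP and spliced XBP1 near 4 hours, because a negative lipid result means little if stress was never relieved. Obeticholic acid, given at 20 µM a day before the full cocktail, is a candidate positive control. Rescue seen only at low loads supports a role for ER stress at those loads, bearing in mind that TUDCA has other activities.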